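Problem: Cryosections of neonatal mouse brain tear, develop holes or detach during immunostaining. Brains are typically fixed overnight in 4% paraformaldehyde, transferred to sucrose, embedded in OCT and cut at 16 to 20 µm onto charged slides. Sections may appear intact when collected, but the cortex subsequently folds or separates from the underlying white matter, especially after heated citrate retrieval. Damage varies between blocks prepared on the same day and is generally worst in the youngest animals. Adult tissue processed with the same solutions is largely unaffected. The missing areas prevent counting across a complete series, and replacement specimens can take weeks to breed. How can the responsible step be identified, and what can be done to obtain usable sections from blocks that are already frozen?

The likeliest cause is heated retrieval acting on fragile, poorly attached sections. Neonatal brain is watery and barely myelinated, so it tolerates much less than adult tissue. Holes and variation between blocks suggest that incomplete cryoprotection or slow freezing contributes too.

To find the step, take adjacent spare sections from one good and one bad block. Inspect one immediately under the microscope, stain one without retrieval, and stain one with it. Holes present from the start indicate freezing damage, tears at a fixed blade position indicate cutting, and later lifting indicates poor adhesion or retrieval damage.

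For the existing blocks:

1. Equilibrate for 30 minutes in the cryostat, start around minus 18 °C, and cut slowly with a fresh blade. Go warmer if sections shatter, and try 25 to 30 µm if the counting design permits.

2. Collect on fresh Superfrost Plus Gold or gelatin-subbed slides. Dry for one to two hours at 37 °C or overnight at room temperature.

3. Postfix on the slide in 4% PFA for 10 minutes, then stain flat and wash without shaking.

4. Omit retrieval wherever the antibody allows. Otherwise, try citrate at 70 to 80 °C for 30 to 40 minutes and let the slides cool in the buffer. Confirm that labeling remains complete.

5. If sections still lift, stain 50 µm sections free-floating in mesh inserts.

A block that will not cut can be thawed in sucrose, reinfiltrated and refrozen, but existing ice holes are permanent, so try the least valuable first. Collecting parallel series lets a neighboring section replace a lost one.

For new specimens, perfuse if possible, fix for about 24 hours, and use 15% then 30% sucrose until each brain sinks. Equilibrate in equal parts 30% sucrose and OCT, blot off excess liquid, embed, and freeze in isopentane chilled on dry ice. Where retrieval is essential, it can be done on the whole fixed brain before cryoprotection.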